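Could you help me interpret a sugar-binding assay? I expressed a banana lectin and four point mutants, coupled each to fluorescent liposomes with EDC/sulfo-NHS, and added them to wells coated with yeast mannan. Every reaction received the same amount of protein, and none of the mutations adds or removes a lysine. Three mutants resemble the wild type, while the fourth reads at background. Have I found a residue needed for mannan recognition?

Your fluorescence arises only when lectin couples to a liposome, faces outward and binds mannan. Even with unchanged lysines, substitutions can erase a functional protein's signal, probably by altering coupling yield or orientation. How often this happens is unknown, so test it.

Give all five proteins the same terminal Avi-tag away from the sugar-binding sites, biotinylate with BirA, and remove free biotin. Load equal molar amounts onto portions of one streptavidin liposome batch and repeat the assay. Restored binding would implicate attachment. Meanwhile, report only that this conjugate did not bind detectably.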